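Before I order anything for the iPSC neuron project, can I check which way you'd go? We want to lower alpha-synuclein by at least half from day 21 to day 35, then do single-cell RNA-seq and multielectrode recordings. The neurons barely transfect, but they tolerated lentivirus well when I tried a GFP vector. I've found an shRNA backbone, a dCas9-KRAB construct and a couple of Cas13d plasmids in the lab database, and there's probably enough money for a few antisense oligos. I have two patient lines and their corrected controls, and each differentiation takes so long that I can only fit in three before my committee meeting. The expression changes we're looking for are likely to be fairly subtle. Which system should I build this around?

I'd build it around lentiviral dCas9-KRAB, which usually halves SNCA comfortably with few off-target changes. Both shRNA seed effects and Cas13d collateral cleavage could swamp subtle signals.

- Check that your construct is lentiviral, with a promoter such as EF1α or UbC rather than CMV.
- Screen four or five guides near the neuronal transcription start site in spare neurons, then keep two plus non-targeting controls.
- Transduce around day 14, and confirm protein loss at days 21 and 35, since alpha-synuclein turns over slowly.
- Include all four lines in every differentiation, multiplex the single-cell runs, and analyse pseudobulk counts by line and differentiation.

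If delivery disappoints, or knockdown mustn't begin before day 21, use two gapmer antisense oligos and a matched control at roughly 1 to 5 µM, without transfection reagent.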